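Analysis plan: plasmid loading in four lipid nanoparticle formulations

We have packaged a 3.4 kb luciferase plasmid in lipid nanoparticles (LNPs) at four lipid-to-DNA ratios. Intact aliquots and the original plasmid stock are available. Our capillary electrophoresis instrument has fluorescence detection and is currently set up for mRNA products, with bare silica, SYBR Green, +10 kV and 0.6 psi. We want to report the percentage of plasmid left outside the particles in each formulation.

The mRNA settings will be replaced by suppressed electroosmotic flow and reversed polarity. Intact DNA particles also stain, and at pH 8 their mobility is close to that of plasmid. At positive voltage with pressure, the two overlap. Integrating the shared peak would exaggerate free DNA, while the absence of a separate peak could be mistaken for complete loading.

1. We will rinse a 50 µm silica capillary (40 cm total, 30 cm to the detector) for one minute with dynamic neutral coating solution instead of NaOH.
2. We will fill it with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green.
3. Each sample will receive 10% by volume of 1:100 dye and be injected at 1 psi for 10 seconds.
4. Separation will use **−10 kV with 0.6 psi forward pressure**, with excitation at 488 nm and detection at 520 nm. Free DNA is expected at roughly 2–3 minutes and particles at 4–7.5 minutes. If resolution is poor, we will vary the voltage-to-pressure ratio, treating 15–25 kV/psi as a starting range borrowed from normal polarity.
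5. We will spike intact samples with plasmid and check that the early peak grows proportionally.
6. Separate aliquots will be disrupted with 10–50% propanol for ten minutes at room temperature before staining, using a level at which release plateaus. Signal should move into the early peak. Triton will be avoided because its micelles might interfere.
7. Intact and disrupted aliquots will be calibrated against matrix-matched plasmid standards and corrected for dilution. Percent free equals 100 × free concentration / total concentration. Area percentages would overstate it because encapsulated DNA is shielded.

Evidence for this separation is limited, so we will validate recovery, linearity and detection limits. The report will note that the early peak may include DNA–lipid complexes outside the particles.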